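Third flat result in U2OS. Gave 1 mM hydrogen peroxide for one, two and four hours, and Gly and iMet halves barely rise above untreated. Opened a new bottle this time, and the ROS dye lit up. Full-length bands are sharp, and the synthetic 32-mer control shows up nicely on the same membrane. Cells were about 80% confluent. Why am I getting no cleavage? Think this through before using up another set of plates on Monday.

Most likely, peroxide isn't freeing angiogenin and related RNases from their inhibitor, RNH1. It inhibits RTCB, the ligase that probably reseals nicked tRNA, but that yields few halves unless something is cutting. The dye shows only that oxidation happened. Sharp full-length bands and a visible 32-mer argue against degradation or a blotting failure. What I'm missing is a biological positive control.

I have three explanations to separate, likeliest first:

1. Peroxide is the wrong stress. I'll try 100 µM menadione, which should both free the RNases and inhibit RTCB. This may not hold in every lab, so I'll check it in my stock. Sodium arsenite at 500 µM is my positive control, with the usual carcinogen precautions, but its cleavage can resist N-acetylcysteine (NAC) and needn't reflect oxidation.
2. The dose disappears too quickly. Pyruvate in the medium and cellular catalase both consume peroxide, so all three time points could reflect the same brief pulse, still enough to light the dye. I'll check the formulation and dilute into pyruvate-free medium immediately before dosing.
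3. This stock has too little angiogenin relative to RNH1. In that case arsenite should be weak too, and I'll need a fresh thaw or RNH1 knockdown.

First I'll reprobe my membrane for precursor tRNA-Tyr fragments, which accumulate when RTCB is inhibited. Fragments without halves would favour the first explanation.

Monday needs nine wells, with equal volumes and a single harvest at two hours. Six get my usual medium, with vehicle, 1 mM peroxide, arsenite, menadione, 5 mM NAC or menadione plus NAC. The other three get pyruvate-free medium, with nothing, 0.3 mM or 1 mM peroxide. I'll note any detachment, lyse directly in TRIzol and load 5 to 10 µg per lane. A dilution series of the 32-mer will show my detection limit, and masking the full-length band will allow a longer exposure.

If menadione works and NAC blocks it, I'll switch to it and confirm with a non-thiol antioxidant, since NAC also reacts directly with menadione. If only arsenite works, I'll use it without crediting oxidation. If removing pyruvate restores cleavage, the medium was the problem. If everything is flat, I'll thaw an earlier passage and repeat arsenite after 48 to 72 hours of RNH1 siRNA, with angiogenin-digested RNA alongside to confirm that I can detect native halves.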